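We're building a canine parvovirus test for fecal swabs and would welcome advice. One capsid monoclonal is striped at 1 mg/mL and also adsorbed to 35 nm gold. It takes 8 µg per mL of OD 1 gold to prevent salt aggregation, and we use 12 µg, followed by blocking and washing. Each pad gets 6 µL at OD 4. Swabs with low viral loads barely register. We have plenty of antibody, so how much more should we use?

You may need less. Your gold binds capsids throughout their journey up the strip, whereas the stripe gets only a moment to catch them. Since both want the same epitope, richer coating or more particles can leave too few sites free, especially in weak samples. A washed, stable conjugate and a repetitive capsid do not rule this out.

Make batches at 4, 8, 12 and 16 µg per mL of OD 1 gold, and inspect their spectra for clumping, particularly the lowest. Apply 6 µL of each at OD 0.5, 1, 2, 4, 6 and 8. Nominal antibody per strip is loading × OD × volume in mL, so yours is now 12 × 4 × 0.006, or about 0.29 µg.

Try all 24 combinations on negative and weakly positive fecal extracts, at least twice each. Keep the darkest stable one with clean negatives, exploring further if it sits at an extreme.

Findings vary among labs, with optima as low as OD 0.5 or as high as 4–6. Verify your choice against the current recipe on replicated serial dilutions.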